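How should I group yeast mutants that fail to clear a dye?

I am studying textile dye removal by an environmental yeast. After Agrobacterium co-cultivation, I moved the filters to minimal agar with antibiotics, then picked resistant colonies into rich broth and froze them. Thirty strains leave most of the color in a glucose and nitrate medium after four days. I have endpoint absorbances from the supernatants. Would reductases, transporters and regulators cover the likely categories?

Add nutritional and general growth defects, and test for those first. A well with few cells removes little dye, so your assay collects nearly every mutant that cannot grow in that medium. Such mutants could be scarce in the freezer collection yet common among your thirty.

Their appearance on minimal selection agar does not settle the matter. The filters also held bacteria and untransformed yeast, which may have provided missing nutrients, and rich broth would then have kept the mutants going. The feeding explanation remains a hypothesis, but independent growth is easy to check.

Streak each hit to single colonies on rich agar and confirm that no bacteria remain. Wash the cells and inoculate equal numbers separately into rich medium, selection medium without antibiotics, and dye medium. Run the parent too, and measure biomass.

Where only rich medium supports good growth, try pools of amino acids, vitamins and nucleobases, followed by single components. Also replace nitrate with ammonium to detect assimilation defects. If a supplement restores growth and decolorization together, classify the strain as nutritional. Hits with normal biomass are your best candidates for the original categories, subject to complementation.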